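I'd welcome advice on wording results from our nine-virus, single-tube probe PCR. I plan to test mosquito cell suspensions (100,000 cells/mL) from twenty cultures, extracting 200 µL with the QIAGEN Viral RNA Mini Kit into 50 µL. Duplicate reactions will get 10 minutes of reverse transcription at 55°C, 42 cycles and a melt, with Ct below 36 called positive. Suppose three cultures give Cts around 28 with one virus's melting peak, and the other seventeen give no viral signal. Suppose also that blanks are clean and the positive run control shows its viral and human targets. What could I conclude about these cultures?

The human control target won't be present in mosquito cells, so your seventeen negatives have no individual check on extraction or inhibition. For that to mislead you, the material would have to suppress amplification enough to hide an infection, which is unlikely here. Each extraction contains only 20,000 cultured cells, a light load for a silica column whose washes remove medium and serum components. The three positives also show that this material amplifies, and a similar signal would need to fall roughly 250-fold to cross your cutoff.

You can conclude that three cultures contain that virus's RNA and the rest are negative for the panel. I would write: "RNA of virus X was detected in 3 of 20 cultures (Ct approximately 28) and identified by its melting peak. None of the nine target viruses was detected in the other 17 (positivity threshold Ct below 36). Blanks and the positive run control performed as expected." Keep the phrase "RNA was detected", since PCR doesn't measure infectivity.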